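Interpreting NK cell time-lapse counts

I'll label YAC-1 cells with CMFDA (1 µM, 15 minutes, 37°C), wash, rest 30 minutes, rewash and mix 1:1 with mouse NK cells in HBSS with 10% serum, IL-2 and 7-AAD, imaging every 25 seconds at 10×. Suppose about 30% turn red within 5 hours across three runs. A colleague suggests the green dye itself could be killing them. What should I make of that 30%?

Let's follow one YAC-1 cell. For 15 minutes it takes up CMFDA, which its esterases activate and its thiols trap. At 1 µM, we are at the low end of normal loading, so it should use little of its millimolar glutathione pool. It then has 30 minutes to recover and shed unbound dye, which we wash away. Chemical toxicity would have to kill nearly a third of these cells to explain our count, and that is very unlikely at this dose.

Next, our cell spends five hours in HBSS with serum and receives about 720 exposures. Excited dye can generate oxidants, but brief, modest illumination at 10× is usually tolerated, and glucose and serum should sustain the cell if temperature and pH hold. We might roughly expect a few percent background death. Meanwhile, it meets NK cells, to which YAC-1 is highly susceptible. An attack damages it, and eventually 7-AAD enters.

We can therefore read the 30% as mostly NK killing, a plausible level at 1:1 with IL-2. To put a number on specific killing, we should image labelled targets alone under identical settings and correct for their deaths. Our movies can also show whether NK contact precedes reddening. The labelling needs no change.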